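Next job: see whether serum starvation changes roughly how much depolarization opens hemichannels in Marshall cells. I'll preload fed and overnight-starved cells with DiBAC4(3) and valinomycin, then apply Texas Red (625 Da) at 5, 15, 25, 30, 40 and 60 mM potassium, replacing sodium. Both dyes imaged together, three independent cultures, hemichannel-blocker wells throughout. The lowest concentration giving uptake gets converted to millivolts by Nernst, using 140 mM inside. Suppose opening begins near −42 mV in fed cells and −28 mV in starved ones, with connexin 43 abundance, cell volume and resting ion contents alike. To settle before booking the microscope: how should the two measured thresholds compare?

Your number starts as bath potassium, becomes a membrane voltage, then dye entry, and finally a Nernst estimate. Assuming 37°C, your six solutions correspond to about −89, −60, −46, −41, −33 and −23 mV.

The first place it could go astray is the voltage, since internal potassium may differ from 140 mM and other ions also carry current. A true value of 120 mM would shift everything by only 4 mV, and equally in both groups because their ion contents match. Valinomycin should make potassium dominant while the hemichannels are still shut, which is the state that determines the first opening. Leak would have to differ considerably between groups to erase a 14 mV gap, and nothing here suggests that.

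Next, anionic DiBAC4(3) can pair with the potassium–valinomycin complex, distorting its fluorescence. Your millivolts come from the bath composition, though, so this mainly limits DiBAC as a cross-check. It would have to disable much of the ionophore to spoil the comparison.

The tracer also changes along the way. Texas Red at 625 Da is the sulfonyl chloride, which can label surface amines but hydrolyses in water to sulforhodamine 101, still fluorescent and small enough to pass. Surface labelling and endocytosed dye should also appear in your blocker wells, so they shouldn't be mistaken for opening. Letting the working solution hydrolyse beforehand keeps that background low.

You should therefore see the starved cells needing more depolarization. Fed cells should first take up dye at 30 mM, reported as about −41 mV, and starved cells at 60 mM, reported as about −23 mV. That gives a measured gap of roughly 18 to 19 mV against the true 14 mV, because your steps round each threshold upward. The fed threshold sits close to its step and could slip to 40 mM, giving about 11 mV in the same direction. That is adequate for a rough comparison, and adding 50 mM would sharpen it.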